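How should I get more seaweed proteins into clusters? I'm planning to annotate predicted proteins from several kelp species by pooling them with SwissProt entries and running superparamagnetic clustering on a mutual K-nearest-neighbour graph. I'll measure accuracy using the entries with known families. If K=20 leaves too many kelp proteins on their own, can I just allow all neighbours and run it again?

I'd start with a staged increase. Large fixed K loses accuracy on SwissProt and PDB. On PDB, going from 20 to all neighbours adds errors chiefly among sequences that were clustered before, although that division may not hold for kelp.

Drop matches with E > 0.1 and take d = −1/log10(E). Run K=2, heating from 0.0001 to 2, and collect the clusters that melt without separating into two or more pieces of at least three proteins. Fix those memberships permanently. From each, pick the protein whose distances to the others have the smallest sum. Cluster these stand-ins with all leftovers at K=6, and do the same at 20, 64 and all neighbours.

On SwissProt, this gives about 5–10% more coverage than K=20 and cuts the error rate by a sixth to a third. To check your mixture, hide some known labels and compare with K=20, scoring proteins shared, gained and lost separately. Build your kelp annotations from the staged clusters, using that check to report their accuracy.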